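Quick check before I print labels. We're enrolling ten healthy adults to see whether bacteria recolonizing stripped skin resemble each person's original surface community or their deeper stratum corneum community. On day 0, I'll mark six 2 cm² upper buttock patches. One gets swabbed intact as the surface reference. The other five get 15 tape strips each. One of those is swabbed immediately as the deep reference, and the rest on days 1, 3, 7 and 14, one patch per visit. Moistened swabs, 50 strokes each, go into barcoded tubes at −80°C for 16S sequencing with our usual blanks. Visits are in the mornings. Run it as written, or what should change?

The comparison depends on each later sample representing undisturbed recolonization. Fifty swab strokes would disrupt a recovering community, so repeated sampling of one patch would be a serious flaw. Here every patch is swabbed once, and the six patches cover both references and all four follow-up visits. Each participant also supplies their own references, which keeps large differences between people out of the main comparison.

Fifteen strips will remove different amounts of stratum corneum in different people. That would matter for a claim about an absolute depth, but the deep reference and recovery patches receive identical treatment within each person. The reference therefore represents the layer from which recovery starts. Matching the depth does not establish that this layer contains enough bacteria to describe, though. They live mainly in the outer stratum corneum, so could the deeper community already have left on the tapes? If so, sequencing would return mostly background, and distance from that profile would say nothing about recolonization. Neither blanks nor extra PCR cycles could restore what was never collected.

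Whether 15 strips goes that far cannot be settled by argument. Measured experimentally at this body site, the result is that roughly 10 leave a usable sample, whereas 15 may leave no detectable bacterial DNA. It is thinly supported, and other labs' results vary, so the count needs confirming with your tape and pressure.

Take the deep reference from its own patch after about 10 strips, and retain 15 for the wounds sampled on days 1, 3, 7 and 14. Hold the labels until a quick qPCR comparison of 5, 10 and 15 strips in a few people confirms which depth still gives bacterial DNA well above the blanks.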